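A microbiologist would naturally assume that bacteria missing the catalytic part of ATP synthase make a good blank for measuring that enzyme's output. In starved Zymomonas, I read, this mutant shows no ATP rise after an acid pulse. But it also makes ATP poorly by other routes, for unknown reasons, so subtracting its trace can inflate the synthase's share.

My plant reading has a similar twist. Silencing the co-receptor BAK1 weakens signalling by the overexpressed immune receptor SOBIR1, yet also leaves less SOBIR1 protein, possibly because BAK1 stabilises it. The mechanisms needn't be related, but each time one intervention causes two losses and only one gets counted.

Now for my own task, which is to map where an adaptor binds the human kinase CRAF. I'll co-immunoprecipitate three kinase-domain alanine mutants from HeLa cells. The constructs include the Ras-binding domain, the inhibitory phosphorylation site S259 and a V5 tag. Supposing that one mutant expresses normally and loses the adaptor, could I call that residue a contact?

My substitution corresponds to the deletion or the silencing, and the contact is the loss I mean to count. The uncounted one could be CRAF's ability to leave its inhibited state, in which case I'd overrate the residue. Unlike the receptor shortage in leaves, this wouldn't show on an abundance blot.

So I couldn't call it a contact yet. In GEF-H1, the substitution S399A eliminates IKKε binding by driving up inhibitory phosphorylation at S886, hundreds of residues away. Whether CRAF does anything similar needs testing. I'll build wild type and the three mutants with and without S259A, making eight constructs, and measure adaptor and phospho-S259 relative to precipitated bait. Each mutant gets compared with its own parent. If phosphorylation climbs and the double binds again, the residue probably acts through regulation. If binding fails on both backgrounds, I can propose a contact once I've excluded misfolding.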